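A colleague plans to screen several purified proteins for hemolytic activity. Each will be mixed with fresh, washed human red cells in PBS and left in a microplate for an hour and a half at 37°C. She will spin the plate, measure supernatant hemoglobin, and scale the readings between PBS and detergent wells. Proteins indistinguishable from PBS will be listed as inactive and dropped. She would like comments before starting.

The rule for dropping proteins needs changing. Noticeable lysis in PBS alone has been reported for an assay of this kind, with less implied when bovine serum albumin (BSA) is present. Any candidate that suppresses background while causing its own lysis would be underestimated or missed.

She should keep the PBS and detergent wells, and add time-zero wells and BSA in PBS. Matching BSA to the candidates' molarity is a sensible first guess. If both baselines remain near time zero, either serves. If all negatives are high, the cells, buffer and plates need attention.

Should PBS exceed BSA, candidates clearly above both count as hemolytic. The rest need a repeat with an unrelated inert protein in triplicate at the same concentration, because albumin's effect might not extend to other proteins. Agreement with BSA justifies a protein zero. Without agreement, she should report both baselines and require a rising dose response, or a specific fall with a mutant or inhibitor, to call borderline candidates active. I recommend proceeding once the extra wells are in the layout.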